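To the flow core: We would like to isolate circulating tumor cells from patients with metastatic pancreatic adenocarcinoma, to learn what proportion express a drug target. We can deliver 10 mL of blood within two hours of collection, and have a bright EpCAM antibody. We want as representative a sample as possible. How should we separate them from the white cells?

Your job requires rejecting a huge background by its markers, and that works only if nothing you want shares them. Identifiers are often less exclusive than their reputation. Microbiologists meet this when a mouse's resident staphylococci match an introduced strain by routine typing, and get counted as that strain.

Our routine identifier would be CD45, but some real tumor cells carry it, possibly picked up from leukocyte vesicles. We would throw them out as white cells, and your proportion would describe only the remainder.

We suggest combining CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel, with CD45 on its own. From live, nucleated cells, we'll collect the lineage-negative, EpCAM-positive ones as CD45-negative and CD45-positive fractions. Tumor cells can carry lineage markers as well, including CD16 in pancreatic cancer, so lineage-positive, EpCAM-positive events will go into a third tube. Please image those, and ideally obtain copy-number profiles, before deciding which belong in your denominator.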